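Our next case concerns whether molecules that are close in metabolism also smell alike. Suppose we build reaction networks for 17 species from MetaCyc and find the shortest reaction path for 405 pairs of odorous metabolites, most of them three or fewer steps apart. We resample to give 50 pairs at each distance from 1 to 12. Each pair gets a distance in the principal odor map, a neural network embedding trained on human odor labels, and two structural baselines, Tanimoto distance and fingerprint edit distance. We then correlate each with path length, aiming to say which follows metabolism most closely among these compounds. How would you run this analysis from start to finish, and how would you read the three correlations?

Let's start with the networks. We remove currency metabolites such as water and ATP, find shortest paths, and count pairs shared between species once. Then we fill the twelve bins and compute all three distances on identical pairs.

Could a lucky draw pick the winner? With 600 draws, each correlation should wobble by roughly 0.02 to 0.04, and sharing pairs makes the three tend to move together. That could flip a near tie, but hardly a gap of 0.1, and redrawing will show this cheaply.

We should also remember that 600 entries from 405 pairs include repeats, especially at long distances. That reweights the data equally for all three measures without adding information, so our intervals should come from bootstrapping the original metabolites and rebuilding the bins.

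So we run it as planned, plot each distance against path length, and compare correlations through their paired differences, using Spearman alongside Pearson because Tanimoto distance saturates. We expect all three to be positive, since reactions usually preserve much of a molecule. The clearly highest one follows metabolism most closely among these compounds, with path lengths weighted equally. If that is the odor map, it captures metabolic proximity better than these two structural baselines do.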